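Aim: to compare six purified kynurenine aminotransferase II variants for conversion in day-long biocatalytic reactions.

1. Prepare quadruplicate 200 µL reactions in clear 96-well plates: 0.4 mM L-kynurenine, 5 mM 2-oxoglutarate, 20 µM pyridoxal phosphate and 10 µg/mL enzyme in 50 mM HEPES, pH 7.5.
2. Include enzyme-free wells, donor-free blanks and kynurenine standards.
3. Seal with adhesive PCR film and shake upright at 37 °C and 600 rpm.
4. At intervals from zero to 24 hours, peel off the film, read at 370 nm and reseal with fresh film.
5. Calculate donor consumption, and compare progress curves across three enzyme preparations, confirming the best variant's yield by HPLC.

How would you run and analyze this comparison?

Let's start with what the plate reader sees. Kynurenine absorbs strongly near 360 to 370 nm, and 0.4 mM in this volume should give an absorbance of roughly 1. Kynurenic acid absorbs mainly around 330 to 345 nm, so the signal should fall with conversion. Pyridoxal phosphate also absorbs at 370 nm, but contributes only roughly 0.05. The donor-free blanks cover most of that, and excess 2-oxoglutarate keeps returning the cofactor to its starting form.

Could the chemistry mislead us? We have about twelve times as much acceptor as donor, and the initial product cyclizes essentially irreversibly, so equilibrium should not cap conversion. Kynurenine might degrade slowly over a warm day, but the enzyme-free wells measure that loss, and HPLC checks that the winner really makes product. Several variants might finish well before 24 hours, but the earlier readings should still separate them.

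Repeated unsealing deserves a closer look, because each discarded film may carry away condensate. That is essentially water, and we are reading vertically, so the rise in concentration is largely offset by the shorter light path. Splashed liquid would remove kynurenine and mimic conversion, but 200 µL in a standard upright well should stay below the film at 600 rpm on a small-orbit shaker. The enzyme-free wells undergo the same handling and would reveal appreciable drift.

I am fairly confident that none of these risks would distort the comparison, so we should go ahead as planned. We would subtract the donor-free blanks, convert absorbance using the standards, and calculate consumption from each well's starting value, corrected for enzyme-free loss. We would then compare both the speed and the extent of conversion across the three preparations, and confirm the best variant's yield by HPLC.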